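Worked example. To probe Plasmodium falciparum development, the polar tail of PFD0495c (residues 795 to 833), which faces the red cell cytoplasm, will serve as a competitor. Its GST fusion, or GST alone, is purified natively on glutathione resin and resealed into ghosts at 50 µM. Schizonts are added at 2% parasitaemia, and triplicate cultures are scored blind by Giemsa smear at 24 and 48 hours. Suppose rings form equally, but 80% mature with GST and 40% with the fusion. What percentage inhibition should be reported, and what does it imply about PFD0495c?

Equal ring formation means that both sets of ghosts supported invasion, so the comparison concerns subsequent development. Maturation of 80% with GST also shows that resealing and the protein load, roughly 1.5 mg/mL, are well tolerated. A wrong conclusion would therefore have to come from something peculiar to the fusion that GST alone cannot reveal.

Working backwards, one candidate is a harmful contaminant that accompanies only the fusion through purification. However, both proteins are purified natively on the same resin, so glutathione, buffer and most bacterial carryover are shared, and neither brings in denaturant. A contaminant would need to halve maturation while sparing ghost integrity and invasion. That is possible, but nothing here makes it likely. Clipping of the short tail or uneven loading is more plausible, but either would weaken inhibition rather than create it.

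Further back lies the design of the competitor. At 50 µM, the tail might bind something that native PFD0495c does not, and GST would not expose this. Yet a polar segment of 39 residues is a poor candidate for aggregation or membrane disruption, and it is delivered to the compartment that the native tail faces, where it can meet the same partners. Competition is the more economical explanation, and a scrambled tail would be the way to extend the claim to sequence specificity.

The figure to report is (80 − 40)/80 × 100, or 50% inhibition of maturation relative to GST, at a loading concentration of 50 µM. The absolute difference is 40 percentage points, with no detectable effect on invasion. This supports a role for interactions of the PFD0495c tail in the red cell cytoplasm during development beyond the ring stage. It does not identify the partner, prove the protein essential, or distinguish permanent arrest from delay.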